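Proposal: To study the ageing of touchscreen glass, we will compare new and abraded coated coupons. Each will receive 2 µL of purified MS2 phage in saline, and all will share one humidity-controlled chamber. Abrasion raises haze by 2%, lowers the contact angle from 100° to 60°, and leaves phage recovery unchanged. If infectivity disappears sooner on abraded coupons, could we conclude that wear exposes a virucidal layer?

Review: Phage lodging in scratches would be the usual objection, but unchanged recovery answers it. My concern is that the treatment also alters the area that the sample occupies. A fixed quantity spread more widely is locally scarcer, and any response to that scarcity gets credited to the treatment.

Your drops will cover about 2.5 mm² on new coupons and 5 mm² on worn ones. Sparser virus deposits on glass become undetectable sooner, so the result you describe is expected without any virucidal layer.

Survival depends strongly on infectious units per wetted area, and recording footprints won't remove the difference. Please apply equal doses and volumes over equal marked areas, confirming that the liquid stays there. Failing that, double the concentration for worn coupons and report doses and drying times. Add a tenfold lower density on both surfaces, and argue for an effect beyond spreading only if they still differ at matched density.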